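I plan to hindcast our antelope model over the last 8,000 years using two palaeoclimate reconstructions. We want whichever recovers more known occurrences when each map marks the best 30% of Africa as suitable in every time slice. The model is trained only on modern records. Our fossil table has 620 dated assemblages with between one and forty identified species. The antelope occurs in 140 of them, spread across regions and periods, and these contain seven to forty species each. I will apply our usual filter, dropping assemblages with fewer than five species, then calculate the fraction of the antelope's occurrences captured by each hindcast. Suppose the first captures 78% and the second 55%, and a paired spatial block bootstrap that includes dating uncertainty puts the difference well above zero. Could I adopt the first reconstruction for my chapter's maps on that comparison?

Dropping species-poor assemblages could tilt a comparison like this, because poor preservation and low diversity both vary with climate. But every assemblage containing your antelope has at least seven species, and the cutoff is five. All 140 occurrences survive, and since your score uses only those, it is identical with or without the filter. The antelope may have gone undetected in some small assemblages, but you never treat those as absences.

Neither reconstruction can win by painting more of the continent suitable, because both get 30% in every slice. Nor has the model been fitted to the answers, since it was trained only on modern records. On those equal terms, the first captures about 109 occurrences and the second 77.

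Could that gap of 32 come from one cluster of neighbouring sites, or from fossils assigned to the wrong side of a climatic shift? The occurrences are spread across regions and periods, the spatial blocks keep neighbours from counting as independent evidence, and your bootstrap carries the dating uncertainty. A paired difference that stays well above zero is hard to attribute to either cause.

Fossils do come only from places where bone survives and people dig, so the test says little about unsampled country, and 78% need not be the share of the whole former range recovered. Both hindcasts face the same widely spread sites, however, and your stated criterion is recovery of known occurrences. Similarly, the antelope's modern distribution may understate its past tolerances, which limits any claim that the winner is the truer climate history. You are making the narrower choice of which reconstruction works better with this model.

For that choice the evidence would be strong, and I see no reason for a further analysis. Adopt the first reconstruction for your maps, and describe it in the chapter as the one that recovered more dated occurrences at equal predicted area.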